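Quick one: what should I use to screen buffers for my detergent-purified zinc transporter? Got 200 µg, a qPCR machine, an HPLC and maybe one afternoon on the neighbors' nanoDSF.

Use the nanoDSF, then confirm the winners by size exclusion on your HPLC. It reads intrinsic fluorescence, so it tolerates most detergents, provided your protein has tryptophans. Skip SYPRO Orange in the qPCR machine, because micelles give a high background.

At 0.3 mg/mL and 10 µL per capillary, 120 µg buys 20 conditions in duplicate. Try pH 6 to 8 in MES or HEPES at 150 and 400 mM NaCl, then glycerol, CHS, 200 mM arginine (pH adjusted), 10 to 100 µM zinc and an EDTA control in your current buffer. Avoid phosphate, citrate and DTT, which precipitate or bind zinc. Dilute from a concentrated stock, hold detergent constant above its CMC, and ramp from 20 to 95 °C at 1 °C per minute. Record scattering too if the instrument can, since an additive may delay aggregation without shifting unfolding. Run one capillary quickly first to check that you get a transition.

Spend the rest on your best three buffers and the original, injecting about 10 µg fresh and after two days at 4 °C. Choose the one that keeps the tallest symmetric peak, since the highest melting temperature doesn't guarantee the least aggregation.

If the nanoDSF falls through or shows no transition, heat aliquots for ten minutes at a temperature that removes about half the peak in your current buffer, spin, and compare survival by HPLC. With a fluorescence detector, 1 to 2 µg each is enough.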